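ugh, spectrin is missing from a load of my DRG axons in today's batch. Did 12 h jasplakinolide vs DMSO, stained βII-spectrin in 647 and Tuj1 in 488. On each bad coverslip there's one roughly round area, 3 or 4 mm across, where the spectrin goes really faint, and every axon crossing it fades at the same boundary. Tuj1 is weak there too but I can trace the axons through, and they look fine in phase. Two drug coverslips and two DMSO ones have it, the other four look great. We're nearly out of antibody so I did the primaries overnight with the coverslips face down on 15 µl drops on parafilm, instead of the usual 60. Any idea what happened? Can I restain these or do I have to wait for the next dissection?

Most likely an air bubble was trapped under those coverslips, or the 15 µl drop left a spot starved of antibody. A round patch affecting both stains and both treatments, with intact axons, is a staining artifact, and you can probably restain.

- If they're mounted, soak them in PBS until they float free, without prying. Reblock, then repeat both primaries and secondaries.
- Use 40 to 60 µl in a humid box, lower each coverslip from one edge, and check for bubbles. If antibody is tight, try one first, since a patch that dried may not recover.
- Otherwise, image well outside the patches, excluding them by the same rule in both groups.

Don't pool intensities from restained and once-stained coverslips. With four good ones as well, you shouldn't need another dissection.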